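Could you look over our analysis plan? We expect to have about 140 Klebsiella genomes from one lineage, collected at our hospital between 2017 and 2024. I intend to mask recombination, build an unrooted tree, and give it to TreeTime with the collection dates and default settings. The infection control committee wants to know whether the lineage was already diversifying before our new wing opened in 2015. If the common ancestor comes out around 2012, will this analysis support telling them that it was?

Not yet, because your claim rests on the date of the root, and you are leaving root-to-tip regression to place it. On simulated strict-clock trees from constant-size populations, TreeTime fails diagnostics roughly 20-40% of the time when finding the root, because it misplaces it. For your genomes that is a risk to check, and a misplaced root might barely shift the date.

Here is what I would do.

1. Make BactDating, treedater or LSD your main analysis, and let it find the root. Under those simulated conditions, they fail about 5% of the time or less.
2. Run posterior predictive and residual checks in DiagnoDating, testing residuals on posterior or pseudo-posterior trees.
3. Run TreeTime twice with otherwise identical settings, once choosing its own root and once fixed to the new one. Compare root positions, diagnostics and the ancestor's date.
4. If different wards were sampled in different years, watch the residuals closely. Population structure with such sampling can make even BactDating's root much too recent.

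Passing does not prove a date correct, so report the interval. Make the claim if the fits that pass agree in putting that whole interval before 2015.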